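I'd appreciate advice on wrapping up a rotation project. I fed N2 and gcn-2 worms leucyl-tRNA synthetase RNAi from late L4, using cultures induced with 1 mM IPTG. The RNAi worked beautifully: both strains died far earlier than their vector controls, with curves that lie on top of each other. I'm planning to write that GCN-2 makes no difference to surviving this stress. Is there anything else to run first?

Repeat it with weaker induction. Severe loss of an essential synthetase can overwhelm whatever protection GCN-2 offers, so your overlap may be a false negative. Try 0.1 and 0.25 mM IPTG beside 1 mM, matching plates to cultures, and choose the dose that takes about 15–20% off N2 lifespan. Those concentrations are only lightly tested, so let your pilot decide. Then rerun both strains with equally induced vector controls. Compare the treated curves by log-rank test, and check whether the mutant loses a larger fraction of its control lifespan.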